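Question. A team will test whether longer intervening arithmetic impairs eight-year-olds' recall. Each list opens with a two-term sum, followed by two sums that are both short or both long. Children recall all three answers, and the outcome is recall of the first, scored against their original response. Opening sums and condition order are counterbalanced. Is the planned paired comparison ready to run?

Model answer. Changing the material to alter a delay raises the possibility that the scored items differ too, and an unrelated advantage in one group can conceal a real effect. Neurons expressing Fos, for example, give weaker calcium signals per spike in hippocampal slices, so imaging probably hides some of their firing. In children's arithmetic, answers to long sums are less well remembered, which masks forgetting when those answers are concentrated at short delays.

This requires the scored answers to come from sums of different lengths. Here every one comes from a two-term sum in first position. The long sums supply only the intervening work, and their answers never enter the outcome.

The plan is ready. Calculate each child's first-answer accuracy in the two conditions and compare them as proposed.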